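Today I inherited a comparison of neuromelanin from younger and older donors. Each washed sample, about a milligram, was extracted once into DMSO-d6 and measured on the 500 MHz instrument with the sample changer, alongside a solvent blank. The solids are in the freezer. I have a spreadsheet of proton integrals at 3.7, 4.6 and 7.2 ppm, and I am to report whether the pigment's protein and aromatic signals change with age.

I must re-extract every saved pellet two or three times before comparing donors. With only about 5% dissolving, loosely associated material can rival the pigment's signals while leaving the blank clean. All three tabulated peaks are liable to wash out.

Each round needs 0.7 mL of new DMSO-d6, two days of very slow stirring without sonication, and centrifugation. I'll keep acquisitions identical, with water suppressed and thousands of scans, then measure diffusion. Peaks that fade, or move faster than dolichol at 5.1 ppm, stay out of my age comparison.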